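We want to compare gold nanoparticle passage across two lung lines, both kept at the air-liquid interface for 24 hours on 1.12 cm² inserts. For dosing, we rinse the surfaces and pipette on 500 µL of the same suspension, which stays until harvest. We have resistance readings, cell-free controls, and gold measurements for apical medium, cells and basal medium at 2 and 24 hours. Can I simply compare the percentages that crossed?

The standard analysis divides basal gold by applied gold, and it can mislead when an aerosol lands on air-exposed cultures. There, each line makes its own surface film, and a severalfold deeper film dilutes particles and lengthens their route, possibly imitating a slower epithelium.

Your cells, however, were rinsed and covered with 500 µL. Depth in µm is 10 × volume (µL) / area (cm²), giving about 4,500 µm over both lines. A few tens of micrometres of secreted fluid would hardly alter that. Starting concentration and travel distance already match, so go ahead without measuring the native films.

Exclude inserts that fail your resistance criterion. For the rest, calculate 100 × basal gold / applied gold at each time, and sum the three compartments to check recovery. Use the cell-free controls to confirm that the membrane lets particles through adequately. Then compare the lines across independent cultures, reporting the difference with its confidence interval. You can read a reproducible gap as a difference between these cell barriers under submerged exposure.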